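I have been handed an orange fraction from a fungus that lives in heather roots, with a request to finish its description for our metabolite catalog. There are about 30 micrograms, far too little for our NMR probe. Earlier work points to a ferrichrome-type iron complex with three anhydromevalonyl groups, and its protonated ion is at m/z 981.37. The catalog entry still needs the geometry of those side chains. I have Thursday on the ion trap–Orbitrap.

Cis and trans forms of these siderophores break apart differently only once the iron is gone. Fragmenting 981.37 would give me much the same spectrum either way, but I need not resort to degradation.

I will warm a portion with excess 8-hydroxyquinoline (60 °C, 30 minutes), wash five times with chloroform, and desalt the water layer on C18. The protonated ligand should appear 52.91 Da lower, at 928.46. I will fragment that near 35% normalized collision energy, then on either side.

If it is trans, I should see strong expulsion of an internal hydroxyornithine, 130.074 Da, leaving all three acyl groups on an ion at 798.39. If it is cis, I expect little besides successive acyl losses of 112.052 Da.

I must be careful with a weak 798, because acyl plus water weighs 130.063 Da. I will measure the difference from the precursor at a resolving power near 100,000.

The rule rests on very few compounds, so my entry will read "assigned by MS/MS," and an in-between pattern will send me looking for standards.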